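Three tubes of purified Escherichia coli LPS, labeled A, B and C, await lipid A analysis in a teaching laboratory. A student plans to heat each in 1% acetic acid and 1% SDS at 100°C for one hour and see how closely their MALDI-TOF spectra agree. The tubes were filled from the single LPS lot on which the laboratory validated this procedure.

**1. What would most people try first?**

They would give all three tubes the standard hour and compare the spectra.

**2. When can that mislead, and does it here?**

An untested strain can resist cleavage yet give clean peaks, so it needs a gel check, followed by stronger hydrolysis and a second method if it resists. These tubes all contain the already validated material, so no strain difference exists.

**3. How should the student proceed?**

She should hydrolyze and compare as planned. Extra acid or heating would only risk damaging the lipid A.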